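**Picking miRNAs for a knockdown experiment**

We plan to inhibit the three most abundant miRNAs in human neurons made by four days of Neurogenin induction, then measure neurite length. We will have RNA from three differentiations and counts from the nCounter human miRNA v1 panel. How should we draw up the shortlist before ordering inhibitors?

**Best answer**

You would be choosing from a mixture as one method reports it. When recovery varies by sequence, even common members can disappear and lesser ones move up. Balanced DNA pools, for instance, can lose many designs during bacterial cloning, and nobody is sure why.

Your equivalent of cloning is panel detection, and you risk never inhibiting the leading miRNA. Limited evidence shows that v1 can miss miR-124 even where qRT-PCR suggests it makes up most neuronal miRNA. That failure is also unexplained.

So let neuronal biology nominate qPCR targets too. In each RNA, assay miR-124 alongside two anchors that both platforms quantify well, such as miR-96 and miR-302a. Convert with anchor counts × 2^(anchor Cq − miR-124 Cq), enter the average, and recompute all shares. Order inhibitors from that revised ranking.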